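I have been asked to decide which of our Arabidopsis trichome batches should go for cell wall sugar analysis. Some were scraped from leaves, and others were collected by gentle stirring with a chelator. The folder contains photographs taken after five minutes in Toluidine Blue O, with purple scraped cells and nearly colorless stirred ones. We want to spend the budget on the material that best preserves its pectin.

My first impulse is to send the scraped batches, but these photographs cannot rank pectin content. Scraping probably opens the wall to dye, whereas stirred trichomes take about an hour to color. I could be throwing out our least damaged material. I will restain every batch for at least an hour in the dark and put separate aliquots in Ruthenium Red. Only a batch that stays weak in both gets flagged for possible depletion. The others remain candidates, and partial losses are a question for the chemistry.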